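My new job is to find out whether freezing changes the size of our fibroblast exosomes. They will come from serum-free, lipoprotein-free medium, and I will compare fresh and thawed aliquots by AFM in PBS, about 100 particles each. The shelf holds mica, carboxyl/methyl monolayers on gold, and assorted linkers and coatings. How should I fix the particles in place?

The obvious worry is counting serum lipoproteins as exosomes, but this medium supplies none.

What needs thought is that I am looking for damage to something fragile, using a mounting step that could itself do damage. A support that pulls hard on delicate objects may flatten them, break them or retain only some. If it removes the very ones that a treatment affects, treated and untreated samples can look alike.

Here, freezing might mainly alter the large exosomes, and those may be underrepresented on a poor surface in both aliquots. I could declare freezing harmless after comparing two sets of small survivors.

My instinct would be EDC/NHS on the gold, to avoid spreading membranes on a polycation. On limited evidence, that instinct is wrong. The mixed monolayer holds fewer exosomes and leaves them shorter than poly-L-lysine/glutaraldehyde mica does, probably because hydrophobic contact and direct anchoring pull them flat. It also roughly halves their volume-equivalent diameter, possibly by rupture or selective capture, so converting to volume cannot undo the harm.

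Both aliquots will therefore go on fresh mica treated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde. Each coating, and the 15 µL sample in amine-free buffer, gets 30 minutes and a thorough PBS rinse. Before comparing fresh with thawed, I will check that the fresh sizes agree with electron microscopy of that stock.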